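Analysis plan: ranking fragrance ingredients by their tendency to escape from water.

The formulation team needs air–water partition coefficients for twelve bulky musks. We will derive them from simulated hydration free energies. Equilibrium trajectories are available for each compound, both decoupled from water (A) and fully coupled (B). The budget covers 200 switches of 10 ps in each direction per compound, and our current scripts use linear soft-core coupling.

Run the switches with enveloping distribution sampling (EDS), using negative s and a moving offset, and retain the soft cores. Linear coupling expels water from a growing musk late and irreversibly. The resulting error matters because about 6 kJ/mol shifts a partition coefficient tenfold at room temperature.

With β = 1/kT, the potential will be

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))].

Each end-state trajectory supplies a mean μ and standard deviation σ of ΔU = U_B − U_A, evaluated with the switching energy definitions and checked for dominant singular overlaps. These fix

E(λ) = (1−λ)μ_A + λμ_B,

s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Negative s draws ΔU toward E, so lingering water strengthens the coupling and clears sooner.

We will ramp λ linearly both ways, count the changing offset in the work, and confirm in pilots that dissipation falls below that of linear coupling. Poorly overlapping work distributions will prompt longer switches. The Bennett acceptance ratio estimate plus E(1) gives ΔG_hyd, and compounds will be ranked by K_air/water = exp(ΔG_hyd/RT).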